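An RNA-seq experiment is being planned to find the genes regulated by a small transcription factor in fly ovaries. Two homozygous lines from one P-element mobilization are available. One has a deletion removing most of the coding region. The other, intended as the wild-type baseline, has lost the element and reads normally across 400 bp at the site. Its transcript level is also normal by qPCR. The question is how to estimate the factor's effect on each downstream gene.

Let B be a downstream gene's log expression with the factor intact, D the effect of the deletion, and C the effect of any lesion in the control. Ignoring noise and other background differences, the measured contrast is (B + D) − (B + C) = D − C.

This equals D only when C is zero. If the control also disables the factor, real targets disappear from the contrast, whatever the number of replicates.

Neither existing check establishes that C is zero. An excision can leave a flawless junction while the chromosome carries a few inserted or deleted bases 1–2 kb away. These can spoil a gene product without visibly changing RNA abundance or band size.

Before making libraries, therefore, sequence the control in overlapping amplicons through the promoter, the entire transcription unit and at least 2 kb either side. Sequence the parental stock, background strain and deletion line as well, to identify pre-existing variants. Replace the control if a second PCR confirms a unique change, and then estimate D as mutant minus control.

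Evidence on these lesions is too limited to supply a rate or a guaranteed safe distance, so report the interval you checked.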